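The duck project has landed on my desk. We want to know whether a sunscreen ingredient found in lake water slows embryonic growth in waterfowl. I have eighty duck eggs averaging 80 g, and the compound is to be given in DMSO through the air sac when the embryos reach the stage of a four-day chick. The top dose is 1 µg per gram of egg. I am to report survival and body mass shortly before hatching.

Most people would stand all eighty in trays, inject along the rows and let the dose soak in. In early chick embryos, though, even a few minutes upright after DMSO is said to raise mortality. The likely explanation is that the embryo rides at the top of the yolk, right under the solvent, and turning the egg sideways carries it clear. That has not been firmly established, and I am extrapolating to ducks, but their eggs have the same layout and the precaution costs little. Otherwise I might blame the sunscreen for deaths caused by waiting.

My rule will be that no dosed egg stands while I do something else.

I will incubate the eggs on their sides from the start, at our normal duck settings. On dosing day I will candle them, pencil round the air sacs and randomise the live ones, mixing the groups through the working order. Concentration is dose times egg mass divided by volume, so the top solution is 1 × 80 ÷ 20 = 4 µg/µl for a 20 µl injection. The wax must be melted, the labels written and a horizontal rack at my elbow before I begin.

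For each egg, I disinfect the blunt end, drill it and release the dose onto the inner membrane without puncturing it. I close the hole and put the egg on its side straight away. Only then do I record it and reach for another. The eggs return to random incubator positions, still lying down, and are turned regularly.

I will rehearse on spare eggs, giving some DMSO and leaving others untouched, then candle over the following days. Excess solvent deaths would send me first to my handling time and membrane damage, and then to a smaller volume. Finally, I will assay tissue from a few embryos per dose, because normal growth means little if the compound never arrived.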